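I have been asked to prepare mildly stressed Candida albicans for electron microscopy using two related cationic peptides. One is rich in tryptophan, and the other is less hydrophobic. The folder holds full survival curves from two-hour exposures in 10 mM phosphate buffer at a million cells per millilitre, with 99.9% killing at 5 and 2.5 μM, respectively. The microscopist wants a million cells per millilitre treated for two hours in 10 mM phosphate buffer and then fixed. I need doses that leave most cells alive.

The cells stay in the buffer used for the survival curves, at the same density and for the same time. That settles how I can use these numbers.

I would have more to do if the cultures were going into RPMI overnight. Salt can weaken a less hydrophobic peptide so much that it needs tens of times its buffer killing concentration to inhibit growth. A tryptophan-rich relative may tolerate salt well enough that fewer cells and longer exposure cancel the penalty, putting its sublethal dose below its buffer killing concentration. I would then want a separate titration in medium for each.

Nothing changes between assay and experiment here, so I will read the doses straight from the existing curves. For each peptide, I will take a concentration leaving about 80% of cells alive, with no correction. I will include an untreated tube, match the temperature and plate an aliquot just before fixation to confirm survival. If too many cells die, I will move down one dilution.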